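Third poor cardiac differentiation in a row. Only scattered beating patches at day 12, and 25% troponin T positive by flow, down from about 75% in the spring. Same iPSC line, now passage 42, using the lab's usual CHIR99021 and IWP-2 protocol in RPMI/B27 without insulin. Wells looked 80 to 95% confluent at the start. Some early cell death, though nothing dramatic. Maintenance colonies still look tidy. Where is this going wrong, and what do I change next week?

My best bet is that your CHIR dose no longer matches the cells' density and growth rate. The effective window is narrow, and it shifts with passage, stock and starting confluence. Next week, run a small titration with fresh reagents.

In order of likelihood, I'd address these causes:

1. The dose and density are mismatched. Seed counted cells at two densities, aiming for roughly 75% and 95% confluence on day 0. Test your usual CHIR concentration and 2 µM either side, in duplicate, which fills one 12-well plate.

2. A reagent has deteriorated or changed. Compare lots with the spring runs, especially B27 and matrix, and confirm that the B27 really is insulin-free. Make fresh single-use CHIR and IWP-2 aliquots. IWP-2 dissolves poorly, so warm the stock and check for crystals. Run two extra wells with the old reagents for comparison.

3. The timing has drifted. Keep the CHIR exposure and IWP-2 addition to the same hours as in the successful runs, with identical medium volumes per well.

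4. The line has changed. Tidy colonies don't exclude mycoplasma or culture-acquired variants such as a 20q11.21 gain. Test for mycoplasma and thaw an earlier vial now, giving it two or three passages before comparing it with your current cells.

For an early answer, stain spare wells for brachyury about 24 to 48 hours after adding CHIR. Most nuclei should be positive. Weak or patchy staining points to CHIR, density or the starting cells, while strong staining followed by poor differentiation points to excess CHIR, the IWP-2 step or B27. Score troponin T again at day 12, with a known good sample if you have one.

If one condition restores about 70%, repeat it once before scaling up. If none does, move to the earlier vial and check the current cells by SNP array or targeted copy number testing. Should both passages fail, replace the B27 lot. Lactate selection can enrich a mediocre batch meanwhile, but it won't restore your yield.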